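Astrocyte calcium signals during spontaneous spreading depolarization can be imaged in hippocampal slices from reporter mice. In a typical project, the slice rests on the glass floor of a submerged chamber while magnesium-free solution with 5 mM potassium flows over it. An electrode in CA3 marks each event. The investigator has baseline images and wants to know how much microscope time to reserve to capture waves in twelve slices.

Arrange flow beneath the slice before booking. About 80% of mouse slices produce spreading depolarization when both faces are superfused, against about 20% with the top alone. Divide the target by that fraction: twelve successes require roughly fifteen hour-long recordings with two-sided flow, or sixty on glass. Young rats are no substitute, because even with two-sided flow their submerged slices rarely produce the wave, although about three quarters give seizure-like events. These estimates rest mainly on one laboratory, so check the yield in your first sessions.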